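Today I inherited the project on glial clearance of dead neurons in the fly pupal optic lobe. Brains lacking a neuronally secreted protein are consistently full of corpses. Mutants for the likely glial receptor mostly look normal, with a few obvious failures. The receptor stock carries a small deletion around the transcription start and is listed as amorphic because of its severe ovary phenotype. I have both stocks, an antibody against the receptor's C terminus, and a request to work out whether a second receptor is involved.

I could start crossing in other receptor mutants, but that assumes this stock makes no receptor. If it makes even a little, that might clear most corpses. What I need above all is the phenotype of a verified protein null.

First I'll check the breakpoints. If the coding sequence is intact, weak transcription could still supply working protein. The ovary phenotype doesn't reassure me, because ovaries may need more receptor or express the allele differently.

Next I'll blot pupal brains at the stage we score, beside wild type and a confirmed null if I can find one. Without that negative control, a faint band could be cross-reactivity. A blank lane has limits too, since my antibody misses N-terminal fragments. I won't lean on total mRNA, which can even rise in a mutant.

If any doubt survives, I'll remove the coding region. Disrupting an essential exon shared by all isoforms is my fallback. Either way I'll verify protein loss, because a CRISPR frameshift can eliminate a long isoform and spare a short one.

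Then I'll raise and score four genotypes together: the new null, the old allele, the ligand null and wild type. I want both the fraction of brains affected and the corpses per lobe. I'll repeat the scoring with an independent corpse marker and put the new allele over a deficiency to exclude background effects.

If the new null matches the ligand null, the original gap needs no second receptor. I can say that supports a shared pathway, though it won't prove binding or exclude a co-receptor. If the null is still milder, I'll test other candidates in double mutants with it. Doubles with a leaky allele would be ambiguous, since both same-pathway and parallel genes could enhance it.

There is little evidence on how much leakiness typically hides, so I can't predict the size of the change. Scoring the old and new alleles side by side will tell me.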